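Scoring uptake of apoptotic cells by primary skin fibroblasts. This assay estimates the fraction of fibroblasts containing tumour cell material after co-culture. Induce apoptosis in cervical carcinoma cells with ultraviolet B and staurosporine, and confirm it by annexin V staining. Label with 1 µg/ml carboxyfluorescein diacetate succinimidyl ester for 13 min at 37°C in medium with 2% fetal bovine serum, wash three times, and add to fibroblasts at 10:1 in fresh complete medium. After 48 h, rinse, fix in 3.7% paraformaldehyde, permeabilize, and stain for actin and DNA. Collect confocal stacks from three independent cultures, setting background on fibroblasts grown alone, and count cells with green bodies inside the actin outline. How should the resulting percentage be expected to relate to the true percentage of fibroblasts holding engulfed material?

The measured percentage should be a good estimate of the true percentage of fibroblasts holding engulfed material at 48 h.

Dye reaching the fibroblasts through the medium could inflate the count only if enough of it transferred and it looked like an engulfed body. Neither is likely. The label is used at only about 2 µM, three washes remove nearly all the free reagent, and what remains hydrolyses or reacts with serum proteins in the fresh medium. Inside the tumour cells, the dye loses its acetate groups and couples covalently to proteins. Anything that later leaks from them is mostly charged or protein-bound and crosses fibroblast membranes poorly. Traces of intact dye would give a faint, diffuse stain, and soluble label taken up by pinocytosis would be greatly diluted. Both would be much dimmer than a fragment of a directly labelled cell, so scoring discrete green bodies separates them from engulfment.

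The confocal stacks distinguish bodies within a fibroblast from those resting on its surface, and fibroblasts grown alone set the autofluorescence threshold. Score a cell as positive when at least one distinct green body lies inside the actin outline in both the image plane and the orthogonal views. DNA staining within the body supports the identification but is not required, since many apoptotic fragments lack chromatin. Divide positive fibroblasts by all fibroblasts examined, and report the mean and standard deviation of the three cultures.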